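A norfloxacin disc screen is meant to tell clinicians whether levofloxacin will work against a staphylococcus. One clear-zone cutoff serves the whole genus, yet resistant Staphylococcus pettenkoferi can pass, probably because that species starts with unusually broad zones. A standard drawn from familiar cases makes unfamiliar ones appear to conform, however carefully it is applied.

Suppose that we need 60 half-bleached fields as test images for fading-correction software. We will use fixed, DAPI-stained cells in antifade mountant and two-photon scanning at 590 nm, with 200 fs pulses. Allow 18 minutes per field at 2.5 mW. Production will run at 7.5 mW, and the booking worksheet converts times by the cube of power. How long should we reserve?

Like the cutoff, the worksheet extends a family rule to a member that it may not fit. It credits DAPI with other fluorophores' acceleration and allots 40 seconds per field, which would leave the set underbleached or unfinished.

Such DAPI has a bleaching exponent above 1 but at most 2, a provisional finding with no known mechanism. Tripled power should fade it only 3–9 times faster, instead of 27, with bleaching per detected photon roughly constant.

1. Reserve six hours plus handling, since each field should need 2–6 minutes, and slow fading is the risk here.
2. Record decays on fresh fields at 2.5, 5 and 7.5 mW in the actual mountant.
3. Read the time to half intensity at 7.5 mW, multiply by 60, and adjust the booking.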